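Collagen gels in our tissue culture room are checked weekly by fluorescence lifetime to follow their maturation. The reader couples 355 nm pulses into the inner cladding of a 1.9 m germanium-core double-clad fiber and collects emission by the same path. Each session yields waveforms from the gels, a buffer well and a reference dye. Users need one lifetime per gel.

Calculate lifetimes from the delayed pulse only.

1. Overlay gel and buffer traces. Both should show an early burst, because the fiber fluoresces mainly at its launch end. Gel emission follows one round trip later, about 19 ns.
2. Gate from the intervening valley through five to seven lifetimes. Filters cannot separate the overlapping spectra, and including the burst shortens the result.
3. Confirm that buffer is flat there, since separation depends on the instrument.
4. Subtract the baseline, take the gated centroid, and remove the dye-calibrated instrument delay to obtain the lifetime.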